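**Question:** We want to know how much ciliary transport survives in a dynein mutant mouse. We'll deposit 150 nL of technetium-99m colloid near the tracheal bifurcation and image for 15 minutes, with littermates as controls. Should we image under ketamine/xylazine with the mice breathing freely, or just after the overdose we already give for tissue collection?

**Best answer:** Isotope decay is the usual worry, but 15 minutes is trivial against a six-hour half-life. What matters is that you disable one mechanism and record only the end result. Anything else that achieves that result will conceal the loss. Some adjuvants, for instance, suppress cultured T cells through both nitric oxide and a prostaglandin, so blocking nitric oxide alone barely helps.

Your second mechanism is exhaled air, which pushes mucus mouthward. Anesthetized mice with immotile cilia can clear at about 80% of the control rate, so you could mistake paralysis for a mild defect. You can't subtract this, because airflow adds little when cilia work.

Take your second option. Confirm death, keep the body horizontal at 37°C, deposit immediately, and compare slopes over the first five minutes. Results are mixed between labs, so check that euthanized controls stay near their live rate while known immotile mice clear almost nothing.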